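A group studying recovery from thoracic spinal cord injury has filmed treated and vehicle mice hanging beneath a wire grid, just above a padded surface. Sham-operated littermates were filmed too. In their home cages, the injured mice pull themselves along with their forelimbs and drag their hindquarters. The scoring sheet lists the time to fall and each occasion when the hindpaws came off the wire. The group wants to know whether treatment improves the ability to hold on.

Start from the two ways a hindpaw can leave the wire: the mouse lifts it, or the mouse cannot keep it there. Thus, observed releases = releases during climbing + failures of grip.

When mice are strong but poorly coordinated, the second term is small. Healthy controls climb and sometimes hang by their forelimbs, while ataxic mice stay attached and pause, so more releases can indicate better function.

These injured mice, however, drag their hindquarters. Limbs that weak have little support to give up, which makes the first term negligible. Their releases are approximately their failures of grip, and the conventional reading applies.

Have a blinded observer score hindpaw detachment as impairment, noting any mice whose hindpaws never grip, since their zero counts cannot mean success. Lost hindlimb support puts more load on the forelimbs and tends to shorten the hang, so compare latency to fall between treated and vehicle mice as usual. Report how many reach the cutoff, and divide detachment counts by seconds spent hanging if durations differ. Use the shams as the reference for normal latency.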